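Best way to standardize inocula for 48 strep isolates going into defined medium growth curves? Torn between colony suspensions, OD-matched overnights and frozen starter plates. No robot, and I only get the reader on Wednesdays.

I'd use frozen starter plates followed by a short preculture, so every Wednesday starts from the same material with little hands-on work.

1. Grow each isolate to mid-log in Todd Hewitt with yeast extract. Match to OD600 0.4 in 15% glycerol and freeze 50 µL aliquots in single-use plates at −80 °C.
2. On Wednesday morning, transfer 25 µL into 500 µL of warm broth in a deep-well block and grow for three to four hours.
3. Spin for ten minutes at 3,000 × g and wash twice in defined medium, since broth carryover supports misleading growth.
4. Read the ODs, adjust to a cuvette-equivalent 0.2, and multichannel 20 µL into 180 µL of medium.
5. Run each isolate once per plate with blanks and a reference strain in the inner 60 wells, filling the edges with water. Repeat on three Wednesdays, ideally using independently grown starters in different layouts.

Pilot the timing with a few fast and slow isolates first. OD-matched overnights are a good fallback if you need the reader running early, but equal OD can hide unequal viability, especially in pneumococci. Colony suspensions from fresh plates are best if you lack a plate centrifuge, though lag times will vary more.

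Keep any S. agalactiae overnights in Todd Hewitt, since even one in defined medium can enrich mutants of the fatty acid synthesis repressor FabT. This may vary with strain and recipe, so if those isolates grow late or their replicates diverge, sequence fabT from the starter and endpoint cultures.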